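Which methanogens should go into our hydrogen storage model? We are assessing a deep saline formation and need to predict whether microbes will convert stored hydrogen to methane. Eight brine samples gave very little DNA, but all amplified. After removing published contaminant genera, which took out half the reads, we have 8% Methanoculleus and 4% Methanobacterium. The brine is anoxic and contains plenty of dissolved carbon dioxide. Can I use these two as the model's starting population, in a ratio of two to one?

Tables like yours arise when PCR copies a little formation DNA together with whatever entered during sampling and processing. That extra DNA can include methanogens. Published lists mostly reflect bacterial surveys, so introduced archaea survive the cleanup and look convincing in anoxic brine. Your model could inherit a population the formation does not contain.

Deleting a fraction f of reads also scales the remainder by 1/(1 − f), so your 8% and 4% began as 4% and 2%. Establish their origin first.

1. Sequence field blanks, drilling or service water, extraction blanks, and no-template reactions, including those with no visible product.
2. Above all, run these controls with every primer set used on the brine. A blank examined only for bacteria says nothing about either genus.
3. Return to the unfiltered data and compare counts and prevalence for each exact methanogen variant. Overlap with laboratory blanks points toward the laboratory, while overlap only with field controls points toward collection.
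4. Before discarding anything, look for rich neighboring or co-sequenced samples that could have seeded blanks through aerosols or barcode errors. Revisit the deleted genera too, since reads under about 97% identity to references may be misclassified residents.
5. Run SourceTracker with the controls as sources, remembering that "unknown" can include unsampled contamination. Seek confirmation from independent extractions, genomes, or cultures.
6. Treat recurring variants absent from suitable controls as probable residents, and flag those comparably represented in controls as possible contaminants.

If you kept no controls, sequence leftover reagents from the same lots as a partial check, state that origin is unresolved, and model scenarios with and without resident methanogens. How often methanogens contaminate blanks is poorly known, and yours may be real. Even then, read ratios alone will not give you cell numbers or conversion rates.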